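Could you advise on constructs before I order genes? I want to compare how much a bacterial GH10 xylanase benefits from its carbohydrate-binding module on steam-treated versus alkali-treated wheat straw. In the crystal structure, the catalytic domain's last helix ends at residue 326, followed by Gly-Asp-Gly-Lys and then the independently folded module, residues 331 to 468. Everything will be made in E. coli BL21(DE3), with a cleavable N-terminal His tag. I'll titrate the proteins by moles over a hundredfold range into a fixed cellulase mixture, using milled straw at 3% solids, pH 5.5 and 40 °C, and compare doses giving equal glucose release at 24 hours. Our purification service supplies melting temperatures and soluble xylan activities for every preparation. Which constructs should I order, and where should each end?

The natural comparison is the full-length enzyme against its catalytic domain, so let's see whether anything would make that pair misleading.

We should look first at the cut. Stopping at 326 risks fraying the last helix, since the following glycine may cap it, while going beyond 330 adds a fragment of the module that has nothing to fold with. Keeping Gly-Asp-Gly-Lys leaves a short polar tail, unlike the hydrophobic ends that E. coli proteases tend to recognise.

Could deletion destabilise the enzyme and masquerade as lost binding? With a four-residue linker the domains may touch, although the module's independent fold favours a clean separation. To fake a twofold dose advantage, the truncated enzyme would have to average half its activity over 24 hours, which means a half-life of about 10 hours at 40 °C. That would be plausible if it melted in the forties, but unlikely at 60 °C. Melting temperatures miss slow aggregation, but together with the soluble xylan activities they should reveal substantial damage, and we get both anyway. We have no reason to buy alternative endpoints in advance.

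Removing 138 residues takes off about 15 kDa, which molar dosing handles. Might that extra protein help the cellulases simply by coating lignin? At an assumed 1 µM dose, it contributes 15 mg per litre against 30 g of straw, or 0.5 mg per gram, whereas blocking proteins are typically used at tens of milligrams per gram. We would need doses in the tens of micromolar to match that, so an isolated module adds little.

A full-length binding-defective mutant would help separate carbohydrate recognition from size and nonspecific sticking to lignin. However, those effects belong to the net benefit we want to compare between straws, and the mutant would need its own validation. The straws will also differ in xylan content and digestibility, but we take the dose ratio within each, with a hundredfold range in which to find equal glucose release.

I am confident that two constructs will serve. Order the full-length enzyme ending at residue 468 and the catalytic domain ending at Lys330, with the same mature N terminus and cleavable His tag.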